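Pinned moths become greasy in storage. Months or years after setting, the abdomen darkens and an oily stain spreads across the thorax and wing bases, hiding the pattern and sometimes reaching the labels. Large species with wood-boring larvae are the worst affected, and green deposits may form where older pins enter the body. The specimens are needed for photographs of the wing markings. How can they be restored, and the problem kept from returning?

Soak the whole moth in solvent. The stain is its own body fat seeping out, and the pattern usually returns once that is dissolved. Photograph the specimen first, remove the labels and keep them associated, and take a leg if DNA may be wanted.

Pin the dry moth to a weighted piece of cork in a lidded glass jar and gently cover it with acetone, working with good ventilation away from flames. Leave it for 24 to 48 hours, then renew the solvent until it stays colourless and a drop dries on glass without residue. Large cossids and hepialids may need a week or two. If grease persists, try ethyl acetate or petroleum ether. Start with an unimportant specimen, and remember that solvents can loosen glued repairs and attack plastic pinheads.

After a clean rinse, dry the moth in gently moving air with its wings supported, then lift the body hair with a soft brush. If the scales remain matted, wet them again with solvent, cover them with powdered sepiolite or fuller's earth overnight, and carefully puff it away.

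The green deposit is verdigris, formed when fatty acids attack the copper in brass pins, and it can eventually split the thorax. Pick it off with a fine needle and replace affected pins with stainless steel, relaxing the moth after degreasing if necessary. Leave firmly stuck pins, especially in types, to a conservator. Keep stained labels, with a transcription added.

Grease returns if fat remains in the abdomen, so repeat the soak at the first sign of darkening. With new material of susceptible groups, use stainless pins and degrease as soon as the specimens are set and dry, or slit the fresh abdomen underneath and remove the fat, sparing the genitalia. Store the drawers somewhere cool and dry, and inspect them yearly.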